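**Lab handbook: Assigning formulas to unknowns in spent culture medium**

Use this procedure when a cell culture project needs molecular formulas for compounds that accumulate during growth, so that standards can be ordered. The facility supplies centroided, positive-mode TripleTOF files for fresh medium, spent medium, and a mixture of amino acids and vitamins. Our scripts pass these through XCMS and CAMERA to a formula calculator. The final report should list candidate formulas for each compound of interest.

1. **Record the ions of known ingredients.** Inspect raw spectra across the retention and intensity ranges, including the earliest peaks, and confirm that each adduct or fragment co-elutes with its parent. These companions are your benchmark because formulas depend on neutral masses, and CAMERA gives none for a solitary ion.

2. **Switch off the prefilter.** This is the decisive step. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adapting peak width to the chromatography. The default requirement of three scans at 100 or above can strip every companion from around half of your compounds while their protonated peaks remain. Budget for extra features and computing time.

3. **Tighten only while the benchmark holds.** Vary the prefilter and `snthresh`, keeping the most stringent combination that retains the recorded ions. The prefilter acts first, so neither a generous `snthresh` nor automatic tuning of other settings repairs its losses.

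4. **Group gently.** Apply `groupFWHM` and compare annotations with and without `groupCorr`. Lower its cutoff when known pairs split, because genuine adducts need not share a peak shape.

5. **Score the known masses.** Count those that are right, and trace each failure to detection, grouping or a missing adduct rule, since each needs a different remedy.

6. **Save the leftovers.** Treat unannotated features as provisional [M+H]+ ions, because CAMERA will still miss compounds. Alternatively, use findMAIN or mzAdan, which handle lone ions but generate more candidates.

7. **Verify before calculating formulas.** Overlay extracted ion chromatograms, as a neighboring compound can resemble a fragment. Follow up outlying mass errors, as an apparent [M+K]+ about 9 mDa low may be [M+Ca-H]+.

8. **Compare with a default run.** Support for this procedure is limited and concerns only recovery of known compounds. Other instruments or centroiding software may report intensities high enough to make the default harmless.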